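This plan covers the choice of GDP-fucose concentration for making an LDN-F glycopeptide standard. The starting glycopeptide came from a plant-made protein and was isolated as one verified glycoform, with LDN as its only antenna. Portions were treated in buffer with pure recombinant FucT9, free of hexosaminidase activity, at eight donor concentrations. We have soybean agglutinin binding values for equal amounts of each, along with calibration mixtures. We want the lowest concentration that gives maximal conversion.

We will treat reduced binding as LDN-F formation. This would be unsafe for fucosylation in living leaves, where antennae lacking GalNAc can carry fucose and also escape the lectin. Our substrate, however, has GalNAc on its sole antenna, and the reaction contains no enzyme that removes it. Fucosylated terminal GlcNAc therefore has no route to form.

We will subtract background, convert each reading to the fraction of LDN remaining using the calibration mixtures, and calculate conversion as one minus that fraction. The lowest donor concentration on the conversion plateau will be adopted.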